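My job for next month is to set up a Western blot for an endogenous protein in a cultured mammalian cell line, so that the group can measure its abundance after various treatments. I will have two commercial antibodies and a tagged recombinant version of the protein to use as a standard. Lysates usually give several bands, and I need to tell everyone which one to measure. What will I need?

My first instinct is to take the strong band that both antibodies detect near the standard, but that band can be wrong. For Bcnt/Cfdp1, two antibodies share a signal around 50 kDa, near the His-tagged standard, yet the band that weakens on knockdown runs around 45 kDa. The upper signal is probably off-target, although the support is only unquantified blots and one knockdown line. I can't say whether my protein behaves similarly, but I can check.

Above all, I need knockdown cells and antibodies against unrelated regions. I will look up both immunogens, and if they overlap I will buy or raise another antibody.

1. I will verify depletion at the RNA level, even in a catalogued knockout, since such a line can still make full-length transcript. Partial depletion can be enough, but it can also shift other transcripts, including housekeeping ones.
2. I will blot equal loads of control and knockdown lysate, stain for total protein, and probe with each antibody.
3. I will run untagged recombinant protein alongside to judge position. The tagged version shows that an antibody recognizes the protein, but a tag can affect migration, as acidic FLAG does by slowing Cfdp1 more than its mass predicts.
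4. I will score every candidate separately, including faint ones, looking for one that weakens with every antibody while total staining stays even.
5. If an immunogen differs between species, I will probe a divergent species' extract, enriching the target if necessary, for example on Phos-tag agarose for a phosphoprotein. A conserved-region antibody should detect the candidate in both species, and the species-specific antibody only in the matching one. Passing clears that band alone.

If my favorite stays unchanged while another falls, I will treat it as probably off-target. If nothing falls, I will leave the identity open. The group gets only a band that weakens with antibodies against unrelated regions.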